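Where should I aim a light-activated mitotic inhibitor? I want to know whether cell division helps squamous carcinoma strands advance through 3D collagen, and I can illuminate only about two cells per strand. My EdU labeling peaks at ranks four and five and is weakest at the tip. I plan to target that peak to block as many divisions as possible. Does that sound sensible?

You could miss your target. Cells can copy DNA behind the tip, then creep forward in G2, so leaders may divide most. First plot G2/S by rank: cells with cytoplasmic cyclin B1 but no phospho-histone H3, divided by EdU-positive cells. Two-color FUCCI cannot separate them. Suspect drift if the ratio increases tipward and older, unlabeled G2 cells sit foremost after EdU pulses of 15 to 120 minutes. Labs disagree on how general this is, so film your strands and aim where divisions per cell-hour peak.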